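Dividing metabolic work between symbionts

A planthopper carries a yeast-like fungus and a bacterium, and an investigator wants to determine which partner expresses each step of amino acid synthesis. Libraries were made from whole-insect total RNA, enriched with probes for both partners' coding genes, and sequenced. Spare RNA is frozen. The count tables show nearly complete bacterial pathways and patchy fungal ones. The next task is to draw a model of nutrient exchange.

Such tables record only the reads assigned to coding genes, and that share can differ sharply between partners. It may approach 90% of a bacterium's mapped reads while reaching only 20-30% of a eukaryote's, because multimapping rRNA can persist through capture. Scarce targets fare worst. Weakly expressed fungal genes then drop out, and the model may credit the bacterium with steps that the fungus also performs.

Laboratories have had mixed experiences, so test for this before interpreting any gap. Confirm that the missing genes were baited. Remap the sample with the least fungus against all three organisms, retaining multimappers, and measure its target-mapped, coding and rRNA fractions. Subsample the reads to see whether fungal gene detection levels off.

If rRNA dominates, rebuild the fungal libraries from the spare RNA with poly(A) selection before capture, which should make about half the fungal reads countable. Keep total RNA for the bacterium. Set depth to desired coding counts / (target-mapped fraction × coding fraction), with an allowance for duplicates. Draw the model only after detection has reached a plateau.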